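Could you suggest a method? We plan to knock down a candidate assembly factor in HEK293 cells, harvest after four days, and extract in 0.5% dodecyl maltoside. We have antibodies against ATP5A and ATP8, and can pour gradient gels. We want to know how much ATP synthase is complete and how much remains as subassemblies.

You will be reading pieces as evidence of unfinished construction, so ask whether the assay can make pieces itself. A reagent added for a technical purpose may also undo the binding under study. For example, EDTA, meant to improve a probe's access to bacterial walls, abolishes labelling of some species, possibly by removing the surface it recognises.

For you, that reagent would be the Coomassie G-250 in blue-native PAGE. It can release F1 from Fo, imitating the very defect you hope to find. The loss is partial and varies among samples, with no established correction, and comparing detergents with dye present cannot rule it out.

Make high-resolution clear-native PAGE your main assay. Add a tenth volume each of 50% glycerol and 0.1% Ponceau S to the cleared extract. Run a cold 3–12% gel with a Coomassie-free cathode buffer containing 0.05% deoxycholate and 0.02% dodecyl maltoside. Confirm the holoenzyme near 610 kDa with ATP8, then divide its ATP5A signal by the lane total for a semi-quantitative estimate.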